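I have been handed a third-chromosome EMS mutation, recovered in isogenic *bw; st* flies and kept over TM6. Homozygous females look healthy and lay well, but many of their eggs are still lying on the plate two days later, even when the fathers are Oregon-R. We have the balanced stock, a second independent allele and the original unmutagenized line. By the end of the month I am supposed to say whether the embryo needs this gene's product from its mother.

My instinct is to compare with the original line, but unmutagenized does not mean fertile. Inbred *bw; st* mothers can lose about half their eggs, apparently before the first mitosis ends. A mutant whose embryos die for another reason could look much the same. TM6 sisters alone could exaggerate the effect, because the balancer masks recessive background defects. I need both controls, and I need to see when the embryos stop.

1. I will mate parental, mutant/TM6 and mutant virgins to Oregon-R males. My mutants will carry one copy of each allele, so that unrelated EMS hits are complemented.

2. I will score 300 to 400 eggs per genotype after 48 hours at 25°C, taking hatch rate as one minus the fraction unhatched. I will compare the controls first. If they are far apart, hatching cannot establish a partial effect.

3. I will fix short collections about 50 and 90 minutes after laying, at least 150 eggs per cross, and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei). Later cycles I will estimate from peripheral nuclei.

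4. I will fit an ordinal logistic regression of cycle on maternal genotype and collection time. The three pairwise P values, smallest first, must pass 0.0167, 0.025 and 0.05, and I stop at the first failure.

5. The controls will show me where the background acts. If that is cycle 1, I will remove those embryos from every genotype and refit, reporting both fits and the fractions removed.

6. I will claim a maternal effect if the controls now agree and the mutant differs from each. If it resembles the parent, background remains a sufficient explanation.

Should the mutation also act in cycle 1, I will need outcrossing or transgenic rescue. The parental defect is unmapped and thinly documented, so I will measure it in our flies and subtract no fixed correction.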